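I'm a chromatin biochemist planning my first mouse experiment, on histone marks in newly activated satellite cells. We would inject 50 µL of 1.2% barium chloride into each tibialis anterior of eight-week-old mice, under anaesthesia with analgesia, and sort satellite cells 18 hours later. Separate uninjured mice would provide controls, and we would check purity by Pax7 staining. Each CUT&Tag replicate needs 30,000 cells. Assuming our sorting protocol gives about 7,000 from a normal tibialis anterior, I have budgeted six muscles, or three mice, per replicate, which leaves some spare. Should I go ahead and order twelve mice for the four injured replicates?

Six muscles at 7,000 cells each give 42,000, so the budget holds only if injured muscle yields at least 71% of the normal number. I need to decide whether that is plausible at 18 hours.

Injury eventually expands the satellite cell pool, but quiescent cells generally take around a day and a half or longer to complete their first division. At 18 hours they will be activated with essentially no increase in number. Any loss therefore comes straight out of the yield.

Barium chloride is often treated as destroying fibres while sparing their stem cells, but I would not count on complete sparing. A 1.2% solution is roughly 50 mM, and 50 µL is comparable to the volume of the whole muscle. Most satellite cells will meet concentrated barium, followed by necrosis and inflammation around them. I expect some to die, and the survivors must be sorted from debris and abundant infiltrating leukocytes. Swollen muscle may digest more easily, but I would not rely on that to compensate. Pax7 staining will check the identity of the recovered cells without protecting their number, and the uninjured controls cannot predict this loss.

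If recovery falls by half, which seems a reasonable planning assumption, three mice give only 21,000 cells. Five give 35,000, and six restore the intended 42,000. I am fairly confident that the yield will fall, though its size is uncertain enough to need measuring.

I would not commit to twelve mice, because there is a substantial risk that every injured replicate falls short. First run two or three pilot mice through the exact injury and 18-hour sort, then size the order from their viable, Pax7-positive yield. Provisionally, budget about twenty-four mice for the four injured replicates, in addition to the pilot and controls.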